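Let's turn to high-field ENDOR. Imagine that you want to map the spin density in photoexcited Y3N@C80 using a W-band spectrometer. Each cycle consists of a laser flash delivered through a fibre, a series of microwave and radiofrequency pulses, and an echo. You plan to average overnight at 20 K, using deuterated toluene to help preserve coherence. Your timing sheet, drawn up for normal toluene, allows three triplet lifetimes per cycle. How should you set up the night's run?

Begin with the laser clock. Whatever the microwave frequency, and however elaborate the pulse sequence, each cycle inherits any triplets that the previous one left alive. They distort the echo on which your ENDOR spectrum is built.

You might think the timing sheet has dealt with that. After all, the molecule is the same, and there isn't a hydrogen on it. Yet a long-lived triplet may last longer when its surroundings are deuterated, and this one appears to gain about a third in toluene at 20 K. Possibly C–D vibrations take up its energy less readily than C–H vibrations do.

Now, a third sounds modest, but it goes into an exponent. Wait three lifetimes and about one triplet in twenty remains. Stretch the lifetime by a third, and the same wait leaves about one in ten. Averaging until morning won't remove that, because it happens on every cycle. Had the sheet allowed ten lifetimes, you could have kept it, with room for the lifetime to double. Three gives you no such room.

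So here is what you do. Load the very capillary you intend to run overnight and cool it to 20 K. Leave the radiofrequency off. Step the delay between the flash and a simple echo sequence until you have covered about five expected lifetimes. You will see a fast change, which is spin–lattice relaxation, and a much slower one, which is the triplets disappearing. Fit them separately and call the slow time constant τ.

Next, halve the flash rate and record the curve again, because the lifetime measurement can suffer from leftovers too. Keep halving until neither τ nor the echo per shot moves. Write that τ in your notebook along with the temperature, the solvent and its isotopic composition.

Finally, make the cycle at least 5τ long, so that fewer than one triplet in a hundred carries over, switch on the radiofrequency, and start the run.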